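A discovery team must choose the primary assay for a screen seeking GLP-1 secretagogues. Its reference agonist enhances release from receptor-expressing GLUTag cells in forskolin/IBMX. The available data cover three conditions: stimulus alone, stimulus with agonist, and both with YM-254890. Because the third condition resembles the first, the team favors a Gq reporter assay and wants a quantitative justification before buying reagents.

Repeat the blockade experiment with 300 nM phorbol myristate acetate (PMA) as the stimulus before choosing the screen. The reason follows from what each well measures.

Let S be stimulus-only secretion and a the agonist's fractional boost. Together they give S(1 + a). If YM leaves a fraction f of stimulus-only secretion and a boost b, the inhibited well gives fS(1 + b).

The team wants b, but its three conditions reveal only the product f(1 + b). Hypothetically, f = 0.8 and an untouched boost of 0.25 give exactly S, imitating complete blockade.

With forskolin/IBMX in GLUTag cells, f is below one even at 100 nM YM. With PMA, which acts downstream of Gq, f is approximately one. Verify this by including stimulus-plus-YM wells, and check that the boost remains detectable.

Then calculate, separately for vehicle and YM:

Effect = 100 × (secretion with PMA and agonist / secretion with PMA alone − 1).

This cancels f algebraically, but heavily suppressed cells need not respond proportionally, so the spared stimulus still matters. A reproducibly smaller effect under YM supports a Gq screen. An unchanged effect, with blockade verified by calcium flux, argues against one.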